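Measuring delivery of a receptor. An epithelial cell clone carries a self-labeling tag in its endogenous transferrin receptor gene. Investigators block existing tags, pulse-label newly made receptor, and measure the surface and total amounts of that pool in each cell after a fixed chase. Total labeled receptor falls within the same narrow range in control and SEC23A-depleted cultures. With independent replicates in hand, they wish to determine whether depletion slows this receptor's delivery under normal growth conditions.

The choice of summary depends on whether cells carry substantially different cargo loads. With a transiently expressed reporter they usually do, and loss of one COPII paralog may become apparent only in the brightest cells, probably because the other paralog suffices elsewhere. Such data should be reported by expression class.

Here the receptor comes from its own locus, and its abundance is nearly uniform across cells and conditions. There is no heavily loaded subpopulation for an average to conceal. Dividing this narrow distribution into classes would mostly sort cells by noise.

Use the ordinary pooled comparison. For all healthy, labeled cells, divide background-corrected surface signal by background-corrected total signal. Within each replicate, divide the depleted median by the control median to obtain R. Test log R against zero across replicates, and report 100 × (1 − R) as percentage inhibition with a confidence interval. Provided depletion is verified, a value near zero with a tight interval supports little effect on this receptor at its natural abundance, which is the question being asked.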